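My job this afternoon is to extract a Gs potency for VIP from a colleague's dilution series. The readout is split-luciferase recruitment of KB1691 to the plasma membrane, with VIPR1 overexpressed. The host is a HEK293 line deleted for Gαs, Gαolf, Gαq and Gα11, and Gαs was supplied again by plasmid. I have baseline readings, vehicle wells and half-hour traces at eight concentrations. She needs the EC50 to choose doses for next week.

I will fit the responses she already has, after dividing each well by its mean baseline, subtracting the normalized vehicle average and integrating. A sigmoidal fit of area against log concentration gives the EC50.

KB1691 does pick up a Gq/11-dependent signal when VIPR1 has both families available. Isolating Gs then takes 1 µM YM-254890, applied for 30 minutes and retained during reading. Her line has neither Gαq nor Gα11, though, and only Gαs was restored. No inhibitor run is needed, and I can send the value as Gs potency.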